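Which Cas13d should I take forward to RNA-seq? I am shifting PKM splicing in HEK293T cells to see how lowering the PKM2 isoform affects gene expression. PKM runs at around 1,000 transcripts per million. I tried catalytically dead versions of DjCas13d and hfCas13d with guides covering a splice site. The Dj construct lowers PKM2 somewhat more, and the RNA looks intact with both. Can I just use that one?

Most people would pick the stronger construct, and here that is right. Abundant targets become a concern with cutting-competent DjCas13d, which, once activated, can alter hundreds of unrelated genes despite intact rRNA. That would favor hfCas13d. Your proteins are catalytically dead, so binding cannot trigger bystander cleavage, however plentiful PKM is. Go ahead with Dj and your usual non-targeting control.

Labs disagree about how much the active enzymes differ, but you can check your construct directly: an untargeted fluorescent reporter should be equally bright with either guide.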